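Dear student,

It is tempting to read a nearly blank slide as blood with few tumour cells. Yet directly labelled antibodies against their marker, cytokeratin, can pass validation on a bright cell line and miss most cells that carry little of it. Brighter, two-step staining recovers many of them.

Yeast geneticists can likewise overlook partly restored wall chitin, because a moderate dose of the dye calcofluor inhibits only strongly restored strains on rich medium. Buffered synthetic medium reveals the weaker ones, possibly by increasing chitin production.

Both tests lose real responses that fall below their reach. Now consider your project.

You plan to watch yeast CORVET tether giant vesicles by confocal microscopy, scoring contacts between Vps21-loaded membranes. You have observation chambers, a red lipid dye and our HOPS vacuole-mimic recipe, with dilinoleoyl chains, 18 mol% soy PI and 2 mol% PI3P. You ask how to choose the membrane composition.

That recipe has proved itself only on an undemanding target, and a fussier one may give no signal. HOPS is your bright cell line or strongly restored strain, and CORVET may be the one overlooked. You could then wrongly conclude that it cannot tether flat membranes. Brighter imaging wouldn't help, since the contacts themselves would be missing.

On 100 nm liposomes, CORVET needs about 10 mol% PI3P, and even that fails in bare dilinoleoyl PC/PE. Curvature may shift the requirement, so treat it as a starting point. Keep the whole dilinoleoyl recipe and compare 2, 5 and 10 mol% PI3P, with PC at 45.6, 42.6 and 37.6. Include Rab-free vesicles at each level. If my suspicion is right, Vps21-dependent contacts should increase with PI3P.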